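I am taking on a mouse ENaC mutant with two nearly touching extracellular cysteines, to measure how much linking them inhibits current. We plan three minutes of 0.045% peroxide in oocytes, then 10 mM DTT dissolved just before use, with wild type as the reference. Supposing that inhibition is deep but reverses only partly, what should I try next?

Most people would suspect stale DTT, but ours will be fresh.

I am really asking one reagent to do exactly one thing, and any additional way it kills the signal will be counted as that thing. An inhibitor of amyloid cluster formation on fibrils misleads like this, since it also inactivates existing clusters of other origins.

Here the stubborn portion may involve no link. Peroxide can inhibit heavily through one unpaired cysteine, possibly by oxidizing it beyond DTT's reach, and a wild-type reference would leave that loss in my crosslink estimate.

So I would test both single mutants for extra loss that DTT cannot recover. Then I would give fresh cells of all four constructs 1 µM copper sulfate for 40 seconds, wash, and apply DTT for a minute. If only the double mutant responds, stays inhibited through the wash and then recovers, I will report copper's effect.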